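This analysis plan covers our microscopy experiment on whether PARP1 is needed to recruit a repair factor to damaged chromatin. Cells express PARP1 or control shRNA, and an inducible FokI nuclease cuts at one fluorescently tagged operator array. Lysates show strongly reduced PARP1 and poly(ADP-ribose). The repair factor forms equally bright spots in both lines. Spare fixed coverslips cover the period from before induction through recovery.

We will first stain for PARP1 and poly(ADP-ribose) at the array at every time, because a remnant barely detectable in lysates can still concentrate there. After subtracting surrounding nuclear intensity, we will divide knockdown by control spot intensity wherever controls clearly exceed background.

Dispensability requires both signals to stay near background throughout, with comparable cutting. If either appears, even late, we will report unchanged factor recruitment at the depletion achieved, leave the requirement unresolved, and repeat the imaging and both stains in knockout cells.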